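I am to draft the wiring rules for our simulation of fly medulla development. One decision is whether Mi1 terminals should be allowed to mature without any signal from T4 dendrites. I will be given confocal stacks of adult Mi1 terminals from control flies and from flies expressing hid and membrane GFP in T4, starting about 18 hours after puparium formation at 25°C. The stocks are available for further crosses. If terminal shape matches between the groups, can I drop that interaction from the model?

The usual reasoning would be that T4 is missing in adults and Mi1 looks normal, so the interaction can go. But adult absence doesn't tell me what surrounded those terminals as they matured. With this onset, I should expect roughly half the dendritic GFP to remain at 72 hours, when T4 growth ends. That estimate rests on little data, and intensity cannot tell me whether the material is alive.

I therefore need ablated and same-stage control pupae spanning Mi1 maturation. I'll divide mean GFP by mean neuropil counterstain at matched region and depth, then express ablated values as a fraction of control. A LexA-driven reporter will check apparent loss, since cells the driver hasn't reached carry no GFP.

If much remains, I'll repeat this with a driver starting near puparium formation, which removes far more during growth, and check that layers and input targeting survive. I'll drop the interaction only for stages when T4 was largely gone and Mi1 was unaffected. Elsewhere, the model will list it as untested.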